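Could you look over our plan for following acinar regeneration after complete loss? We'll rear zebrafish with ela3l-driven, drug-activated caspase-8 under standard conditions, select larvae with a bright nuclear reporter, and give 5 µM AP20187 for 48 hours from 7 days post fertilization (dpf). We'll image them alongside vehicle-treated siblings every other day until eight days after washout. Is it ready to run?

Whenever killing depends on a promoter in a young organ, I ask whether the target population is still expanding quickly. Cells that mature after the drug is gone can survive and refill the tissue, hiding slower routes of repair. That is probably why treating acinar cells at 5–7 dpf leaves around 6% of the tissue and allows early regrowth, however bright the larvae look.

That escape depends on dosing during rapid developmental proliferation, which subsides at about 7 dpf, just as you begin. Your 7–9 dpf exposure gives virtually complete loss, so run it as written. Expect debris to keep clearing after washout, and read completeness from your day 2 and day 4 images. Recovery should stall for about four days, then gather speed in your last two sessions.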